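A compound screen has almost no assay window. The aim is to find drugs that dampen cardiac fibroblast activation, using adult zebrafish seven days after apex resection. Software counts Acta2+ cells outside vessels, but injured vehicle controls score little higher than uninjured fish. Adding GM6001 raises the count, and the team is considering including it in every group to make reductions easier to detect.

Replace the readout before screening. The narrow window is expected, because resection activates zebrafish fibroblasts to express postnb and fn1a/b while leaving their acta2 without a detectable rise. GM6001 widens the window by adding Acta2+ cells that a col1a2 fibroblast reporter does not label. A compound could eliminate that signal without affecting fibroblasts, and a useful compound could be discarded.

Run the assay in col1a2 or tcf21 reporter fish, using fli1a to exclude endothelium. Have the software count fibroblasts and quantify postnb and fn1a/b transcripts inside them. Establish the window between uninjured and injured vehicle hearts at three and seven days, then rank compounds on those measures.

If Acta2 stays as a secondary channel, score some 650 cells per heart and calculate the proportion of nonvascular Acta2+ cells that are reporter-positive. Expect very few under GM6001. Other compounds may behave differently, since the evidence involves only that inhibitor and one reporter, so check hits with a second fibroblast marker. Do not describe a lower Acta2 count as suppression of "myofibroblast-like" cells.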